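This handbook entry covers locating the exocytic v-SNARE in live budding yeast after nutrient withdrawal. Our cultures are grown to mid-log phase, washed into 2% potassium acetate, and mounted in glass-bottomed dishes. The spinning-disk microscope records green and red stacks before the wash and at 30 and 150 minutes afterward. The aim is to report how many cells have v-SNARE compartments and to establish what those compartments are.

1. Put the GFP on Snc2, using one N-terminal copy at its own locus under the SED5 promoter. Snc2 remains bright in acetate, whereas identically tagged Snc1 loses its foci in almost all cells and makes the compartments seem absent. Tandem GFP does not rescue Snc1.
2. Label the trans-Golgi network with Drs2 carrying three C-terminal mCherry copies, or with N-terminally tagged Tlg2. Both are embedded in the membrane. Starvation lowers Golgi PI4P and releases clathrin and PI4P sensors, so even Sec7 would need validation.
3. Inspect the culture before washing, to catch faulty strains. Look for mostly internal Snc2 and about five marker puncta per cell.
4. Count cells with foci in each channel at both starvation times before calculating overlap, because correlation means little without structures. Expect one to three enlarged foci in most cells.
5. Take whole-cell stacks about ten seconds apart, because overlap shifts. Verify Snc2 against Drs2 directly, as their pairing is inferred from Tlg2.
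6. Compare both paralogs whenever the strain, stress or promoter changes, because this guidance rests on narrow conditions.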